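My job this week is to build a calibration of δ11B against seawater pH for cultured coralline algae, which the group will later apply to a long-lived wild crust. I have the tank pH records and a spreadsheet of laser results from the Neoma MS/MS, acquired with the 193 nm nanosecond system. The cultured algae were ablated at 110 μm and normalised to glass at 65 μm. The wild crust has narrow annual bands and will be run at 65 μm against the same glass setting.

I cannot fit this line yet, because the cultures were measured with a wider beam than their glass. On our setup that tends to raise δ11B, the reverse of the fall familiar from older instruments and plasma-loading arguments. The wild crust will have matched beams and will not share the offset. Reading it against an inflated calibration would make past seawater look too acidic, however good the fit appeared.

I will have the cultures remeasured at 65 μm, with glass at 65 μm and the same fluence, repetition rate and mode. The porous algae may ablate faster than glass, but I will keep the diameters equal, since balancing mass is the wrong target here. Secondary carbonates spanning the algae's texture and B/Ca must agree with accepted values within combined uncertainty. Only then will I regress δ11B on tank pH.

The effect has not been widely tested, so I will also run a uniform carbonate in triplicate at 50, 65 and 110 μm against the fixed glass beam. Calculating δ11B(d) − δ11B(65 μm) will show its local sign and size, though the slope may not transfer to algae.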